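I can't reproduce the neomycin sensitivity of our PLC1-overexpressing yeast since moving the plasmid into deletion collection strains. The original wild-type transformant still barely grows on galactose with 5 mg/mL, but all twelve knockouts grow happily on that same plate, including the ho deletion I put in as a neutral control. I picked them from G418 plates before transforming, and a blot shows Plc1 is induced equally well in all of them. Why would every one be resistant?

It's almost certainly the kanMX cassette. Every deletion collection strain carries it, including your ho control, and it encodes an aminoglycoside phosphotransferase that inactivates neomycin as well as G418. Your knockouts can therefore detoxify the drug however much Plc1 they make. The cassette is expressed constitutively, so skipping the G418 plates won't help.

To confirm it, put the PLC1 plasmid and empty vector into the collection's unmarked parent (BY4741 for the usual MATa set) and the ho deletion. Spot tenfold dilutions beside your original transformant on galactose with and without 5 mg/mL neomycin. A sensitive parent and a resistant ho deletion pin it on the marker. If the parent also grows, strain background or a quirk of the original transformant is contributing, so retest fresh transformants of your original wild type.

For twelve strains, I'd swap kanMX for natMX, whose product doesn't modify neomycin. The MX cassettes share TEF promoter and terminator sequences, so one fragment works for them all. Transform, allow three to four hours of recovery in YPD, and select on 100 µg/mL nourseothricin. Keep colonies that have become G418 sensitive and check a junction by PCR. Convert the ho strain first and make sure sensitivity returns before doing the rest. HIS3MX also works if your plasmid doesn't need that selection. If background turns out to matter, remake the deletions with natMX in your original strain.

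After the swap, repeat a short neomycin titration with an empty vector control for each knockout, since some deletions alter aminoglycoside sensitivity on their own. Keep the medium identical throughout, because salts and pH affect potency. I wouldn't just raise the dose on the existing strains, as you'd largely be measuring cassette activity. The current plates don't tell you whether any of these genes affects the PLC1 phenotype, so all your candidates are still in play.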